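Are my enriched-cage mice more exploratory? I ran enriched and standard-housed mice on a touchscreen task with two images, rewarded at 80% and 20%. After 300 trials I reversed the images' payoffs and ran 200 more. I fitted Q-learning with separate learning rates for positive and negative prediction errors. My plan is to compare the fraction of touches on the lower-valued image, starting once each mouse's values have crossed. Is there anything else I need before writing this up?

What stands out is that your mice had only two images and hundreds of trials to favour one. Once the values cross, the lower-valued image is usually that favourite, so a mouse with a stronger habit scores higher without exploring any more. Your cutoff keeps the problem, because habit can persist for dozens of trials after values adjust. Two learning rates do not remove it either, as neither represents repetition itself.

Here is what I would do.

1. Label each mouse's preferred pre-reversal image "old", and extract the Q values from just before each touch.

2. After reversal, compute the proportion choosing old when Q(old) < Q(new), and the proportion choosing new when Q(new) < Q(old). Show both denominators. The former blends habit and exploration. The latter opposes habit, but has few trials and may reflect fast relearning.

3. Score lower-value touches before reversal, once performance has levelled off. This is your cleaner measure, since habit then supports the better image. Generally noisier mice should score higher in both phases. Extra touches only on the old image after reversal, especially in unrewarded runs, point to habit or slow relearning.

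4. Refit all trials with a choice trace per image, initially zero: H ← H + η(c − H), where c is 1 for the touched image and 0 for the other. Use P(old) = logistic(βΔQ + κΔH), with old-minus-new differences. Leave η free, because one-trial stickiness misses slow habits. Smaller β means more randomness, and larger κ means more habit. Cross-validate hierarchical models in which housing affects β, κ or the learning rates.

5. This procedure has not been validated as a correction, so test it. On your exact schedule, simulate groups differing only in habit, then only in randomness, and run everything above on both. If you cannot tell the cases apart, call your outcome a "lower-value choice rate" and discuss both readings.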